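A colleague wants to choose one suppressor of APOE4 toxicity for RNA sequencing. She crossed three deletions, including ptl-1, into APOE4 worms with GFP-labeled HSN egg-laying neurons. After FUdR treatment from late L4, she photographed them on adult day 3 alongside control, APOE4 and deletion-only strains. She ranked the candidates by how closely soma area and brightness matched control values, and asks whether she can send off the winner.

First rank the candidates again by the path of the proximal axon, between soma and vulval muscles. Deleting ptl-1 alone makes the soma look larger and dimmer without increasing internal hatching, so her ranking could discard a real suppressor.

Her images can be reused under coded names. A normal axon runs directly ventrally, or runs anteriorly and makes one ventral right-angle turn. An extra right-angle turn, an atypical 45° stretch or an anterior hook is abnormal, even without a break. She should divide abnormal by scored axons in about 80–100 animals per genotype and apply a chi-squared test.

Blebs, beads and missing processes or cells deserve a separate tally, since they track dysfunction only inconsistently. Apparent cell loss needs confirmation by differential interference contrast, because APOE4 and ptl-1 deletion both dim GFP.

Support for axon scoring comes from one laboratory, so she should count internal hatching in unsterilized siblings before paying for sequencing. The best candidate lowers both abnormal paths and internal hatching with APOE4, while its deletion-only strain stays near control.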